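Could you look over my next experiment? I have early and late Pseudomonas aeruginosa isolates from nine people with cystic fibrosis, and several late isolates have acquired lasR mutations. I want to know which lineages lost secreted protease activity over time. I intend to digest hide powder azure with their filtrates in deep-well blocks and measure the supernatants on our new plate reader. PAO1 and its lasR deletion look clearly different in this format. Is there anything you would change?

Yes, I would replace the substrate with casein and elastin. Some clinical lasR mutants look normal on hide powder despite losing most of their activity on those two proteins, so you could record no change in a lineage that has become deficient. Neither the plate reader nor your PAO1 result protects against that. How often it happens is uncertain, because few backgrounds have been examined.

1. Grow replicates of every isolate identically, say for 24 hours. Record OD600, filter, and dilute with medium to the same density equivalent. Thaw each aliquot only once.

2. Include sterile medium, filtrate heated at 95°C for 10 minutes, and isogenic parent and lasR mutant pairs. Try to obtain clinical pairs, which will show whether the assays work in strains like yours.

3. Load 30 µL onto a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, record the clearing diameter minus 6 mm.

4. In your blocks, combine 100 µL of the same filtrate, 10 mg of Elastin-Congo Red, and 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5. Shake at 37°C for a fixed time between 6 and 18 hours. Centrifuge, transfer the supernatants, and read blank-corrected A495.

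5. Run a wild-type dilution series in each assay to find its usable range and calculate relative activity. Halo width is not proportional to enzyme concentration.

6. Keeping the samples coded, set each cutoff in the gap between proficient and deficient controls, allowing for scatter. Call an isolate intact if it retains both activities and reduced if both are low, whatever hide powder shows. Repeat marginal or mixed results, and report lasting splits by substrate.

7. Decode the samples and compare early with late isolates. Where phenotype contradicts sequence, look for metallic colony sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Keep confirmed exceptions, since alleles and regulons vary.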